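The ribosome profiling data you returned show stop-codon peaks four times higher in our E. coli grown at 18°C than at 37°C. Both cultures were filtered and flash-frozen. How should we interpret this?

The likeliest interpretation is that termination or recycling slows more than elongation at 18°C. If peaks are normalized to each gene's coding density, ribosomes spend about four times longer at stops relative to an average sense codon. That does not give an absolute rate or identify the slow step. I would check the following, in order.

1. Confirm that the effect is general. Calculate stop-to-coding density per gene in each replicate, using genes well covered at both temperatures. Exclude stops within about 50 nucleotides of another start, and compare medians, since a few abundant cold-induced transcripts can dominate an average.

2. Look for queues. Extra peaks about 25 to 30 nucleotides upstream, and again at twice that distance, support a real delay in cells. Their absence is less informative, because monosome selection can discard stacked ribosomes.

3. Split by stop codon and the following base. A stronger effect at UAG points toward RF1, and at UGA toward RF2. A uniform increase suggests a shared step, such as RF3 action or splitting by RRF and EF-G. Check your strain, since K-12 carries a less active RF2.

4. Examine downstream footprints. Density extending to the next in-frame stop suggests readthrough, whereas density unrelated to the reading frame is more consistent with unrecycled ribosomes.

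5. Compare the harvests. Filtering and freezing can still distort pauses, particularly if cells dry or change temperature on the membrane. Repeat with two or three cultures per temperature at matched optical density, frozen directly in liquid nitrogen and lysed in high-magnesium buffer. Allow several doublings at 18°C to separate cold growth from cold shock.

If the effect holds, test whether modest extra expression of the implicated release factor, RF3 or RRF shrinks the peaks. If none does, one candidate is a cold-sensitive activation step between peptide release and subunit rotation, which extra RF3 cannot speed up, though its role in cells is uncertain. For now, I would report your result as increased relative stop-codon occupancy at 18°C, consistent with slower termination or recycling.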